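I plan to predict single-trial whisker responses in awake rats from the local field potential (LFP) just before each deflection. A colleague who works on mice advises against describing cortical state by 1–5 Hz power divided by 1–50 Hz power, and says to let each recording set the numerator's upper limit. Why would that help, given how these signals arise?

The ratio registers how power divides across its cutoff, and 5 Hz comes from anesthetized recordings. Waking states may differ at higher frequencies, or wider ratios may indirectly track gamma or movement. The cause is unsettled, but in awake mouse barrel cortex, tuning raises held-out variance explained by about half.

Rats remain an open question, so predict from one layer 4 channel's baseline-subtracted prestimulus voltage plus the ratio, cross-validating upper limits of 5–40 Hz per recording. Compare 1–5 Hz, fixed 1–27 Hz and the tuned band on the same reserved trials, and keep the simplest that matches the best score.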